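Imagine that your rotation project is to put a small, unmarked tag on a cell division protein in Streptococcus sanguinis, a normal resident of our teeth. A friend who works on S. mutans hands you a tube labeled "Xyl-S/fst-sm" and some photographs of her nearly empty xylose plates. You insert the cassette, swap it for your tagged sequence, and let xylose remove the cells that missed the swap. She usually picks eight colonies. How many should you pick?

Sequence what is in that tube, and test it in your own strain at your own locus before choosing a number. Read the repressor, promoter, ribosome binding site and toxin gene, paying special attention to residue 7 of XylR. Serine and threonine there look equally good in your friend's species. In yours, serine may select some twenty times less well, and in S. gordonii it may do nothing. Those estimates rest on very few strains, so start with threonine and run her version alongside it.

Rule out a matching host antitoxin, then plate dilutions of several insertion clones. The count per milliliter without xylose, divided by the count with xylose, is R. You want 1,000 or more, and healthy uninduced growth. If you get about one, switch variants and try a second site.

Now, with replacement frequency f, the correct fraction is p = f/(f + 1/R), and ln(0.05)/ln(1 − p) picks give you 95% odds. At f = 0.001, that is five picks for R = 1,000, but about sixty for R = 50. Finally, run a no-DNA control, verify marker loss and sequence, and complement any phenotype.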